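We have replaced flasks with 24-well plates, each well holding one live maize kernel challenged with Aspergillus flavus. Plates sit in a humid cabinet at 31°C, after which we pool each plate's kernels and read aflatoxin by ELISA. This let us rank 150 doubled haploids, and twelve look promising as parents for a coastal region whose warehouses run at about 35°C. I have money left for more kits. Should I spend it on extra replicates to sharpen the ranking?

Spend it on running those twelve at warehouse temperature alongside your usual setting. Plates and ELISA change the throughput, but the result still depends on a living kernel holding off contamination. At 35°C that ability can vanish with little loss of fungal toxin output, so a more precise 31°C ranking could still pick the wrong parents.

Split each seed lot between cabinets at 31°C and 35°C. Match the isolate, duration and kernel moisture, watching for faster drying in the warmer plates. Use at least three plates per line per temperature, then repeat with the cabinet settings swapped. Each pooled plate counts as one replicate.

Give both cabinets resistant and susceptible checks and killed kernels. Require the checks to separate at 31°C only. If even killed kernels read low when hot, suspect fungal suppression before crediting any line. Assess sporulation before extraction.

Fit line, temperature and their interaction to log concentrations, and advance the lines with the least toxin in their worse cabinet. Evidence for heat failure is limited, and this comparison will show whether it affects your population.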